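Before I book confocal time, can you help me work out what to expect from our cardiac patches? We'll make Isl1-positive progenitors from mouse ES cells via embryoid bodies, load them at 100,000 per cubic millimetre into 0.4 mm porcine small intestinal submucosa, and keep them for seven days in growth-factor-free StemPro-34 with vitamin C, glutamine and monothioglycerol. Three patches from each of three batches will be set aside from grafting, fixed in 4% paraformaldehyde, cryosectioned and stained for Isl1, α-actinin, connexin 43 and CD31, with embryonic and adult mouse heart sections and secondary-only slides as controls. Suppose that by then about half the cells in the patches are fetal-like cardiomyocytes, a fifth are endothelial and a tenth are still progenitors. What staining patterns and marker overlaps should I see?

My first thought is that the patches contain pig matrix and the control hearts don't. Submucosa can influence growth and differentiation, but your assumed proportions already describe the cells after seven days on it. It would have to change the markers' lineage associations to alter my prediction, which is unlikely.

Background also won't cancel perfectly. Scaffold collagen autofluoresces, whereas heart sections contain mouse immunoglobulin that anti-mouse secondaries can detect. Neither should convincingly imitate nuclear Isl1 or regular sarcomeres, though faint connexin puncta could be obscured, so I'd include secondary-only sections of the patch itself. Maturity differs too, which makes embryonic heart the closer comparison. Adult heart should show aligned striations, connexin 43 at intercalated discs, CD31-positive vessels and almost no Isl1.

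In the patches, I'd expect about half the cells to show sarcomeric α-actinin, ranging from dots to thin, poorly aligned striations in small, rounded or spindle-shaped cells. Connexin 43 should form fine puncta around their borders and contacts, with some inside the cells and little concentration at the ends. About a fifth should show membrane CD31, in clusters, cords or occasional small lumens, and about a tenth should have nuclear Isl1 with little or no lineage staining. The main overlap will be α-actinin with connexin 43 in the same cells, though in different structures. Some endothelial cells and progenitors may also carry connexin 43. A minority of transitional cells may retain Isl1 alongside early α-actinin or CD31, so total Isl1 positivity could exceed a tenth. CD31 and sarcomeric α-actinin should be essentially exclusive, with apparent overlap usually resolving into neighbouring cells in z-stacks. The remaining fifth or so should lack all three identity markers and may include smooth muscle and other mesenchymal cells.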